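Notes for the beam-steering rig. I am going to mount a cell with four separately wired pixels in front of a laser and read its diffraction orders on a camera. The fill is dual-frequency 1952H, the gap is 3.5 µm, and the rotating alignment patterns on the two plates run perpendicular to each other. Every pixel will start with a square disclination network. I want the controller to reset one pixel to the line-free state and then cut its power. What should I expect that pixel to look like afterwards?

The essential thing is to program the reset as a downward sweep through the crossover. If the controller simply applies a low frequency, the director will stand up, but I may find a partly restored network once power is cut. Separate electrodes and a laser readout don't change that.

For this mixture the crossover sits at 1.74 kHz at 20 °C. I'll check that it stays within my range at the rig's temperature, then run 5 kHz down to 1 kHz at a steady 8 Vrms, dwell at the bottom and turn off. The timing must allow tens of seconds for switching.

With that whole sequence I expect a stable, mostly disclination-free pixel, possibly with some stray defects. Diffraction recorded under voltage won't tell me whether I have it. I need a microscope view of the relaxed, unpowered pixel, including one without polarizers to catch faint lines. Dark meandering bands between crossed polarizers belong to the texture I want.

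I'll inspect the pixel that way first, then save its zero-field diffraction as my reset reference.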